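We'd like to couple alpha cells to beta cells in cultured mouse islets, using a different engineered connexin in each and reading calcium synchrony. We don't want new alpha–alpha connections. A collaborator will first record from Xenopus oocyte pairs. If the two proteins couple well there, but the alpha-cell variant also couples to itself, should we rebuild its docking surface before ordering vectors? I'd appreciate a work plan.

Find out first whether it self-couples in mammalian cells at the level your alpha cells need. An oocyte positive can go with no detectable self-coupling in mammalian cells, so rebuilding now might cost you a working protein.

Begin with separate HEK293FT populations expressing green- or far-red-tagged constructs, initially at 250 ng DNA. After 16–18 hours, mix them on fibronectin at overconfluence and leave them for 20–24 hours. Check membrane localization, because poor trafficking also reads as no docking.

By flow cytometry, gate out doublets and take dual-labelled cells as a percentage of all labelled cells. Use six replicates, with incompatible pairs to define background, usually 1–3%. Test both variants against themselves, each other, Cx43, the beta cells' native Cx36 and any other islet connexins.

The central experiment is to repeat the self-test at several doses, up to and past your target expression, beside wild-type, partner and negative controls. Repair trafficking or the assay if the positives fail. If self-docking appears, see whether limiting expression removes it.

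Next, patch roughly ten pairs per condition in Cx43/Cx45 double-knockout HEK293FT cells, with Cx36 as the self-coupling control. Keep labelling and selection uniform across transfected groups, as even true partners couple at background rates unless both cells carry both labels.

Clamp both cells at −45 mV, and give each in turn 200 ms steps from −160 to +70 mV while recording its neighbour. Average both baseline-subtracted junctional currents across the last 50 ms at +70 mV. More than 100 pA counts as coupling. Test against untransfected knockouts with one-tailed rank-sum tests and false discovery rate correction, expecting around one in five of those to couple.

Finally, since weak coupling could escape those recordings, express each variant in both islet cell types and compare with untreated and intended-pair islets. Rebuild if mammalian self-coupling persists at the necessary expression. If only the intended pair couples and shifts synchrony, go ahead at the levels tested.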